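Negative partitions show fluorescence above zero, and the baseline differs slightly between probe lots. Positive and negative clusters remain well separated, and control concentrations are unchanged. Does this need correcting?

No, this doesn't need correcting. Negative partitions always have some fluorescence because intact probe is never completely quenched, and small differences in labelling and free dye shift that background between lots. Digital PCR counts the fraction of positive partitions, so the baseline doesn't affect the result as long as they are classified correctly. Your clean separation and unchanged controls indicate that they are.

Set the threshold for each run using its no-template and positive controls, and if you use a fixed threshold, check that it still sits in the gap with each new lot.

It's useful to log the lot number and both cluster amplitudes. If the baseline starts climbing within a lot and the gap narrows, try a fresh probe aliquot, since that suggests degradation.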